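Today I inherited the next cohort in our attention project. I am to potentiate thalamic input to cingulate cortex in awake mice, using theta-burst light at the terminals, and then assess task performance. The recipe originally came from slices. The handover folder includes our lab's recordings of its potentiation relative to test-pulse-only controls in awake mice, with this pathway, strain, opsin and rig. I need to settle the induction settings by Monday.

Do I need to try several protocols first? I would if slice results were my only grounds for expecting potentiation. Such recipes work in some awake preparations and are practically inert in others. With orbitofrontal stimulation and dorsomedial striatal recording, theta-burst or 5 Hz may achieve nothing appreciable, even though sustained 60 Hz depresses the response. That picture rests on little evidence, and experience differs between labs, so each preparation needs its own check.

Ours has already had that check. The recordings in the folder come from awake animals under the conditions I will use, and their controls account for drift. Repeating the search would spend mice on a question we have answered.

I will keep the existing theta-burst settings and run the cohort normally. That means recording test responses for half an hour before and after induction, converting amplitudes to percentages of baseline, and averaging electrodes within each mouse. I will report the change beyond that in controls, with its confidence interval, alongside task performance.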